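Fewer cells beneath a porous membrane would seem to mean that fewer had migrated through it. In assays lasting days, however, cells can cross and then fall off. A treatment that weakens adhesion lowers the count even when just as many make the journey.

Equal colour in ethanol extracts of two stained biofilms would seem to mean equal staining. However, one film may retain more dye, which only a second solvent brings out. Each readout depends on an unexamined assumption about where the target ends up.

**Worked case**

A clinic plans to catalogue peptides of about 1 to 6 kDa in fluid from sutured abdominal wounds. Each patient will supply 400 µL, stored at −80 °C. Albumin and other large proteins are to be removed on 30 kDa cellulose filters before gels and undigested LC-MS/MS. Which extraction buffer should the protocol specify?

Only one side of a separation will be examined. Whenever sticking influences that separation, the collected portion is both smaller than the whole and differently composed. The filtrate is the counterpart of the attached cells and the ethanol extract. Peptides probably held on proteins or cellulose are the unseen remainder, and would be wrongly listed as absent.

The obvious choice, 6 M urea alone, recovers wound peptides poorly. Unlike the biofilm's second solvent, the correction goes in at the start. Specify 100 µL of fluid plus 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with RapiGest surfactant at 0.05% final concentration. Trifluoroacetic acid at 0.1% is an alternative, and both enrich the gel and raise identifications. Incubate for 30 minutes, filter, wash with 100 µL of the buffer and pool the filtrates. Any sparse urea-only gel needs this re-extraction before it is interpreted.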